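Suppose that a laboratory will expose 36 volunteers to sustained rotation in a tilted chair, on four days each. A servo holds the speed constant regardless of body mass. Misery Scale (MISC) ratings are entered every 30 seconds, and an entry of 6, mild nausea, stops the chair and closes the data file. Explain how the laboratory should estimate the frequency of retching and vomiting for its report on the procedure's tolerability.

Unequal rotation speeds for light and heavy riders might seem a concern, but the servo removes it. The weakness is that observation ends at a middle category, while the question concerns the highest ones. Ordered categories can be far apart in number and moments apart in time, so severe events can fall just outside the record.

These files would omit any retching (9) or vomiting (10) that follows an entry of 6. The estimate could only err downwards, perhaps making an unpleasant procedure look benign.

MISC 6 is not a trustworthy buffer against vomiting. Among people repeatedly oscillated fore and aft, something like a quarter retch or vomit within 30 seconds of reaching it, occasionally after level ratings. The figure is imprecise and the mechanism unknown, so for rotation it justifies a check without supplying a rate.

The laboratory should keep the file open through recovery and have volunteers call out changes as they occur. It should report cases per person, with a confidence interval, and also per session. No cases among 36 would still allow a risk of about 3/36, or 8%. Until it has its own figures, it should either stop before nausea, at 4 or 5, accepting that this may not prevent every case, or arrange consent and cleaning for vomiting in up to a quarter of sessions.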